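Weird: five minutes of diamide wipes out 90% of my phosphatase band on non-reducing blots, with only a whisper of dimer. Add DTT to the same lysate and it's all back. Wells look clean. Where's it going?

My bet is that it's still at monomer size, but an intramolecular disulfide or small thiol adduct hides the epitope, so 90% lost needn't mean 90% complexed. Recovery from the same lysate rules out degradation.

- Test masking first by soaking a duplicate non-reducing gel in DTT for 15 minutes before transfer. Start with 500 mM at 65 °C, since milder reduction may fail. Signal returning near monomer size supports this, so keep the soak or use an antibody against another region.
- It could be spread thinly across many disulfide partners. Expose longer and integrate the whole lane.
- Large complexes may be transferring poorly, though clean wells make that less likely. If the soak reveals them, use a gradient gel and longer wet transfer.

If it's still missing, or you need rough proportions, reduce an excised lane the same way and run a second dimension. Hidden monomer appears on the diagonal, and protein released from complexes below it. Lyse with 20 mM N-ethylmaleimide throughout to stop disulfides shuffling.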